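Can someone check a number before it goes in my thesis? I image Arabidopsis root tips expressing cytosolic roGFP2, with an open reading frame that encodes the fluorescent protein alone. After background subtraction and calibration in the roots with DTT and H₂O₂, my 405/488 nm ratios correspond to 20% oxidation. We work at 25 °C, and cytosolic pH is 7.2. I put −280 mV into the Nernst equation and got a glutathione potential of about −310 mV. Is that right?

**Best answer:** Yes, your calculation holds.

The thing to check before using −280 mV is which protein you expressed. Attaching glutaredoxin to the N-terminus of a roGFP can make its midpoint more negative. For GRX1-roGFP2 the shift appears to be about 10 mV, so borrowing the customary value would make the result too oxidizing by that much.

Your reading frame encodes roGFP2 alone, so that concern does not apply. The root's own glutaredoxins help the sensor equilibrate with glutathione, but they are separate molecules acting as catalysts and leave its midpoint where it is.

Go ahead with the usual conversion, where OxD is the oxidized fraction:

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

Your numbers give −280 − 17.8 − 11.8, or about −310 mV. At 20% oxidation you are also inside the dependable range of roughly 10–90%. Report the potential along with the midpoint and pH you used, and it is ready for the thesis.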